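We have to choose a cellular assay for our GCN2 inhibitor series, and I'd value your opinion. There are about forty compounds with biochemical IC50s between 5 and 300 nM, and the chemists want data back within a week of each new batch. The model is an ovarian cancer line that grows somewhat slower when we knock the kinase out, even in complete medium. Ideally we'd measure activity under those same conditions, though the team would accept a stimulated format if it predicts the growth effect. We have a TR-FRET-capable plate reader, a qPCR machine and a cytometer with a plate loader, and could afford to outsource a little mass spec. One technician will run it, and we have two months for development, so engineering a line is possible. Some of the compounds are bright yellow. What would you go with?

I'd pilot direct-lysis RT-qPCR for ATF4 target genes and build an ATF4 translation reporter alongside. The slower knockout suggests GCN2 is active in complete medium, but transcripts can miss weak, chronic activity even when they respond well to stimulation. Washing before lysis makes compound colour largely irrelevant for qPCR.

First compare parental cells, knockout cells and a reference inhibitor for CHAC1, ASNS and TRIB3 at 6 and 24 hours. Fix seeding density and time since feeding, because amino acid depletion shifts the baseline. If inhibition gives a reproducible threefold drop, with Z' near 0.5, stay unstimulated. Multiplex the best gene with a reference and run eight concentrations in duplicate, which should take about three days per batch.

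Otherwise, try the reporter by flow: mApple behind ATF4's upstream reading frames, normalised to constitutive GFP. Check that knockout and ISRIB (500 nM, 24 hours) lower the ratio, and test yellow compounds for fluorescence in unlabelled cells. Its window may still be too narrow for ranking.

If so, pretreat for an hour, then add 30 to 100 nM halofuginone for four to six hours before qPCR. Whichever you use, check that potency for about ten compounds tracks five-day growth inhibition, with the knockout revealing off-target toxicity. Include low nanomolar doses, since some ATP-competitive inhibitors activate GCN2 at low occupancy.

An ATF4 luciferase line becomes worthwhile if throughput outgrows qPCR. I'd skip phospho-eIF2α TR-FRET, as other kinases contribute and the basal window is usually narrow.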